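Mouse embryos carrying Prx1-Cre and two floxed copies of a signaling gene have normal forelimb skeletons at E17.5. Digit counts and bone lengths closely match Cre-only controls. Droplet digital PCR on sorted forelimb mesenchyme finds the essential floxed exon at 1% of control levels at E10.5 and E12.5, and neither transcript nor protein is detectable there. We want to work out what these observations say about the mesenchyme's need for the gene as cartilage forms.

Start with two alleles per cell, and let p be the fraction deleted across the tissue. Call the fraction of cells that lost both copies n and the fraction that lost one h. Counting alleles gives p = n + h/2.

Since h cannot be negative, n is at most p. Since n + h cannot exceed 1, n is at least 2p − 1. The null fraction therefore lies between max(0, 2p − 1) and p.

At p = 0.75, a quarter to a half of cells could still supply the signal. This is how an early, widely used driver can miss a defect that a later one exposes. With partial or unmeasured loss, one reports only that the genotype showed no defect and seeks a second driver. Labs have had mixed results, so measure p for each pairing.

Here p = 0.99 before cartilage forms, making 98–99% of cells null, and the product is gone. The ordinary reading stands without another cross. Mesenchymal expression from E10.5 onward is dispensable for forelimb digit number and bone length at E17.5, whether or not another gene compensates.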